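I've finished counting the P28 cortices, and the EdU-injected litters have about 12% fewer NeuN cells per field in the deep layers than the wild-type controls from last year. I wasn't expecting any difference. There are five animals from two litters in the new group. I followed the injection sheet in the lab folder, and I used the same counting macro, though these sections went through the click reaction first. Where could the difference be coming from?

My best bet is a staining or imaging difference, since you're comparing with last year's controls and only the new sections had the click reaction. Click treatment, a new antibody lot or different microscope settings could push dim cells below the macro's threshold. Count a few fields from each group by hand, blind, and check DAPI counts too. Then stain adjacent sections with and without click, alongside any spare control tissue. If the gap disappears, reprocess both groups together.

Next comes sampling. Section thickness, shrinkage, cortical level and layer boundaries all alter cells per field, so count full cortical columns at matched levels. Two litters also give you an effective n close to two, and 12% could be litter variation. Plot each animal by litter.

Real EdU toxicity is also plausible, because incorporated EdU can kill dividing cells, particularly with high or repeated doses. Check the sheet's dose, stock concentration and number of injections against what was given. Around 10 to 50 mg/kg is usual for a single pulse, though that doesn't guarantee safety. Injections at E12 to E13, with fewer deep neurons, thinner cortex or pyknotic nuclei soon after dosing, would fit.

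If the deficit survives matched processing, compare concurrent vehicle and EdU litters, at least three or four each, and include a single lower dose.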